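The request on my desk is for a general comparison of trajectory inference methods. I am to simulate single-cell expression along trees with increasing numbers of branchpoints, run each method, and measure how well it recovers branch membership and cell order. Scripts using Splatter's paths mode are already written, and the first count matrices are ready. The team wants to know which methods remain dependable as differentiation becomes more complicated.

Most people would plot accuracy against branchpoint count and blame the methods for any fall. That assumes the large simulations are as faithful as the small ones. Splatter does not guarantee that branches diverge, however, and larger trees increasingly place non-adjacent segments side by side. The resulting shortcuts hurt methods unequally, so even the ranking may mislead. I will work in this order.

1. I will audit the geometry first, because everything else depends on it. Besides viewing embeddings coloured by true branch, I will compute what proportion of nearest-neighbour links connect branches lacking a shared branchpoint. Shortcuts present in normalized expression and all embeddings implicate the simulator, while those peculiar to one embedding implicate the reduction.

2. I will let the number of retained dimensions grow with the tree and try several values, so that I do not create shortcuts myself.

3. I will chart shortcut frequency by complexity level, then see whether accuracy tracks it within each level. The headline comparison will use only levels where shortcuts are scarce, with the remainder shown separately.

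4. I will repeat the audit and comparison using a simulator built on different principles, with the same number of cells per branch at every level.

5. I will assess membership by normalized mutual information, so that both oversplitting and merging cost something. For order, I will use only the longest true trajectory and compute gamma = (C − D)/(C + D), where C pairs agree with the true order and D disagree.

6. I will call a method better at complex lineages only when its lead survives on well-separated trees from each simulator.

Published support for this concern is narrow and comes from a rival simulator's developers, and the link proportion is only a heuristic. My own diagnostics must decide. If the branches prove well separated, any decline needs another explanation. If the team cares about converging cell states, the overlapping trees should stay in.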